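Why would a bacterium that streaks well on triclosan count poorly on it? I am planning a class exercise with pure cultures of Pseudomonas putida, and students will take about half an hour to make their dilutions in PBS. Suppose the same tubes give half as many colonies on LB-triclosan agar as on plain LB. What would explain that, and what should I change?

In P. aeruginosa, PBS handling and triclosan together reduce colony counts despite resistance, while the same cells still grow without the drug. The mechanism is unknown; PBS might sensitize cells, or LB might protect them. For P. putida, this effect is only a possibility. Test it in three independent runs, handling cultures in both PBS and LB and plating full dilution series with and without triclosan. If only PBS-handled cells fall short on triclosan, prompt handling in LB is an option. Otherwise, have the class count on plain LB agar.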